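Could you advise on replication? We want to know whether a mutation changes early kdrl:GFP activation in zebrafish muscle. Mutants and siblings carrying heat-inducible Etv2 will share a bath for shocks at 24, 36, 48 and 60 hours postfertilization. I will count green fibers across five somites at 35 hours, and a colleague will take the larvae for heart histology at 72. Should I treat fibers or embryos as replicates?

Unequal heating is the usual worry, but both genotypes share a bath. What caught my eye was the repetition, since driving a response harder can end up suppressing it. Four Etv2 shocks at that spacing leave essentially no ectopic reporter at 72 hours, where one leaves plenty, and replication couldn't rescue a comparison between two zeros.

For that loss to affect you, though, the extra pulses must precede the measurement. You count at 35 hours, about three hours after the reporter appears and before the second shock. The signal may well vanish later, but your numbers will already be recorded.

Keep the schedule for your count, but warn your colleague that four Etv2 inductions themselves cause cardiac edema. Use embryos as replicates, because fibers within one animal aren't independent. Count blind to genotype, sample at least three clutches, and include clutch in the analysis.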